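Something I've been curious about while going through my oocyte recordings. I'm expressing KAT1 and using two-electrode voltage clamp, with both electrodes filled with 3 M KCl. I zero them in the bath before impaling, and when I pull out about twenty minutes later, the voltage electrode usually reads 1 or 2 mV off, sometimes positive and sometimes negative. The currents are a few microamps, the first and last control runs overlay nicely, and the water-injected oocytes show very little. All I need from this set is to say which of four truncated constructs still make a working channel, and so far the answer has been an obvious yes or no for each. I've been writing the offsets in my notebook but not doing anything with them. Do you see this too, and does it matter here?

A drift of 1 or 2 mV over twenty minutes is normal for 3 M KCl electrodes, and it doesn't matter here. It usually reflects a small change in tip potential after contact with membrane and cytoplasm, which can go in either direction.

KAT1 activates over many tens of millivolts, so an error that small can't turn microamps of current into nothing. Your overlapping control runs show that the recordings are stable, and the quiet water-injected oocytes show that the current depends on what you injected.

Keep noting the offsets, and leave the data uncorrected. A common rule of thumb is to accept up to about 5 mV. If you start exceeding that regularly, replace the voltage pipette, then rechloride the wires if it persists. Your present offsets would only deserve attention if you later compared half-activation voltages differing by a few millivolts.

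When you write it up, describe any negatives as giving "no detectable current," since a truncation can prevent surface delivery or shift activation beyond your test range. If those held up in two or three oocyte batches alongside working full-length KAT1, you have your answer.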